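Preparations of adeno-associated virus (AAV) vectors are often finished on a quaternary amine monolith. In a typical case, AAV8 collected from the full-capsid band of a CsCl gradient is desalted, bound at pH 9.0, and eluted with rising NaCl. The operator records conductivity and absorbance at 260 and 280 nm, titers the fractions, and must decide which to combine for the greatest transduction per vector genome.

Capsids with identical genomes and density can differ in surface charge. Some display the negatively charged VP1-unique region (VP1u), which normally lies inside. This exposure is their main distinction, as they are only slightly more deamidated.

Whether the column separates them depends on magnesium. Without it, these AAV8 particles largely merge with ordinary full capsids, so trimming the tail removes them poorly. With 10 mM MgCl₂, they form their own late peak. The customary 2 mM is unverified for this serotype.

Dilute the feed in magnesium-free buffer, but include 10 mM MgCl₂ during equilibration, washing, and a linear gradient to about 250 mM NaCl. Collect the main full peak, which falls between the empty and late peaks, and neutralize it promptly. Reinject each fraction to confirm that it returns at the same conductivity.

Removing a genome fraction f with relative potency r improves potency by a factor of 1/[1 − f(1 − r)], so expect about 1.2-fold at best. Evidence for lower potency is thin, so compare the fractions at several matched genome doses.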